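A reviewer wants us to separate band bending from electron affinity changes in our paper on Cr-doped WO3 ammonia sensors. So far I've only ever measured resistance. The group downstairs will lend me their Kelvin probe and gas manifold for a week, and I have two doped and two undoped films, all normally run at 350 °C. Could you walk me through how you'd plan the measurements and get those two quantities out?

Measure work function and resistance simultaneously at 350 °C, take band bending from the resistance, and get electron affinity by subtraction. With the bulk Fermi level position unchanged, ΔΦ = Δ(qVs) + Δχ. For an n-type film limited by grain boundary barriers, Δ(qVs) = mkT ln(R/R₀), where R₀ is the air baseline and kT is 53.7 meV. With the ideal m = 1, a tenfold resistance drop gives −124 meV, and if the probe shows ΔΦ = −80 meV, then Δχ = +44 meV.

Before the week starts, confirm that their stage reaches 350 °C and the manifold tolerates ammonia. Use day one for setup. Establish the probe's sign with gold and aluminum (gold has the higher work function), ground one film electrode, and approach only after heating, keeping the tip over oxide. Check whether the resistance bias shifts the probe reading, and alternate the measurements if it does.

Give each film a day, alternating doped and undoped, with overnight settling. At a constant 200 sccm or so, run four concentrations spanning your paper's range, allowing roughly 30 minutes of exposure and an hour of recovery, then repeat the first. Match the paper's humidity, since water affects electron affinity. Keep the remaining time for repeats and an ammonia blank on gold, which can reveal tip artifacts.

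On each film, also step dry oxygen from about 1% to 20% in nitrogen. If resistance and work function both rise reversibly and ΔΦ against kT ln(R/R₀) is linear, use the slope as m. On undoped γ-WO3, at least when flame-made, the plot can reverse, possibly because molecularly adsorbed oxygen changes surface dipoles. The lattice may also exchange oxygen. Report such a series unfitted, and don't borrow the doped films' slope, since chromium can change the phase. Instead, fit the ammonia series at constant oxygen. A straight line with slope near one supports barrier control but can hide a dipole contribution, so report ΔΦ and resistance, give Δχ over a plausible range of m, and call the separation approximate.

Check that resistance rises with oxygen in the doped films, since heavy chromium loading can produce p-type behavior that needs a different model. For the reviewer, plot all three quantities against concentration for each film, with baseline drift included in the uncertainty.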